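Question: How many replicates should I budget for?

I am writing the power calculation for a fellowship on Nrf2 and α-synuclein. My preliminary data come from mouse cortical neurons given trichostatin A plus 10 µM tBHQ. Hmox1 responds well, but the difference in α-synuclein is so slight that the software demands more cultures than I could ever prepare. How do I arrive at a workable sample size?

Best answer: Re-estimate your effect size with a better activator. Even with Nrf2 de-repressed, tBHQ can induce targets without appreciably lowering α-synuclein, possibly because it adds oxidative stress. Extra replicates won't enlarge that effect.

Titrate tBHQ and CDDO-TFEA for 8 hours, match doses by Srxn1 induction in astrocytes, and compare Jun in astrocyte-free neurons. Take an effective dose with no Jun rise and no death at 24–48 hours. That will probably be 250 nM CDDO-TFEA, which does lower α-synuclein after trichostatin A. Rerun your pilot with it, and calculate power from those data.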